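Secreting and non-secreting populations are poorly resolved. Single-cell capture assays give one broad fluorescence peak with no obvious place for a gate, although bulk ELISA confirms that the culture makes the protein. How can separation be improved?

Start with a secretion time course, because one broad peak most often means that weak signal overlaps background or that product has spread to non-secretors. Compare 15, 30, 60 and 120 minutes, including a non-secreting line, cell-free capture reagents and a positive control given purified protein or conditioned medium. Gate on live single cells first, since dead cells, aggregates and empty particles blur the distribution.

If the positive control is dim, check that capture and detection antibodies recognize different epitopes, increase the capture coating and try a bright label such as PE. If only the cells are dim, extend the incubation to about four hours. If the cell-free blank is bright, titrate down the detection antibody, block with 1% BSA and add washes.

Next, mix dye-labeled non-secretors with your culture. If they become brighter than when run alone, you have cross-talk. Wash cells just before loading, load cold, dilute about tenfold during secretion and mix gently. Fast IgG secretors such as plasma cells can label neighboring particles even on ice, so for these, test adding unconjugated anti-IgG (about 25 µg/mL) to the cells before loading to intercept stray IgG. Wash it out before warming so it doesn't compete for real signal. Shorten the incubation too, especially if the signal plateaus early, since saturation makes strong and moderate secretors look alike.

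If the controls separate cleanly, your culture may simply secrete over a continuous range, which bulk ELISA cannot reveal. In that case, gate above the 99th percentile of the negative control, or sort the top and bottom 10% and compare their secretion per cell by ELISA.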